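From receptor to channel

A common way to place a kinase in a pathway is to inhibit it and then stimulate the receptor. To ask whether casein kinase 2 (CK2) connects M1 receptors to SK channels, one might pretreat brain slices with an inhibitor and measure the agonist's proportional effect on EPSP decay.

This design assumes that pretreatment leaves the readout alone. In juvenile rat CA1 at room temperature, CK2 inhibitors themselves slow decay, TBB even during SK blockade, and proportional reporting hides it. With TBB, an agonist can appear blocked yet still suppress roughly half the somatic SK current.

Evidence across laboratories is mixed, so check absolute decay against vehicle in any preparation. Unless a meaningful shift is excluded, regard a lost response as inconclusive. For somatic questions only, measure apamin-sensitive current under voltage clamp and test whether the inhibitor prevents its suppression.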